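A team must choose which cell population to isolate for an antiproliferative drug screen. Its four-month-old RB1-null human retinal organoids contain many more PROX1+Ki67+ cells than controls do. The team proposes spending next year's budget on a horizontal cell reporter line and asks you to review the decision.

**1. Does the staining justify that target?**

No. Dividing RB1-null cone precursors also express PROX1, so horizontal cells can appear to multiply while their share falls.

**2. Would adding ONECUT1 or mapping tumor on neighboring slides settle it?**

Neither would. Those precursors can transcribe ONECUT1, and neighboring slides cannot identify the counted cells.

**3. What should precede the investment?**

Stain nuclei, PROX1, Ki67 and a control-validated cone marker together. Exclude cone-positive cells, then divide Ki67-positive remaining PROX1 cells by all remaining PROX1 cells. Check any cycling remainder for VSX2-positive progenitors.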